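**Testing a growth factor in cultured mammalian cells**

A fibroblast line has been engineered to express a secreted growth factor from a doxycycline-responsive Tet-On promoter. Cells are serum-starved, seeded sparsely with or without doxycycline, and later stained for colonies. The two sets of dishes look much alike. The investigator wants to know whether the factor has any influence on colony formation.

Similar dishes cannot settle the question, because Tet-On promoters can be weakly active without doxycycline. For a potent factor, that background may already give the full response, leaving both sets equally stimulated.

Seed parental and engineered cells in parallel at equal density. Give both no treatment, vehicle, and low, intermediate, and high doxycycline. Begin treatment either at seeding or shortly before divisions resume. An advantage for later induction is not established in these cells, so test both times.

Calculate colonies divided by cells seeded in three independent runs. **The primary comparison is engineered versus parental cells under each identical treatment, including no doxycycline.** Block by run and adjust for multiple tests. Comparisons among the engineered dishes serve to select dose and timing.

Measure the transcript by RT-qPCR and plot colony efficiency against it, counting uninduced cells as a possible low dose. Verify any gain in an independently derived line, since clones differ for other reasons. If uninduced and parental cells agree in expression and growth, the simple comparison with and without doxycycline stands.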